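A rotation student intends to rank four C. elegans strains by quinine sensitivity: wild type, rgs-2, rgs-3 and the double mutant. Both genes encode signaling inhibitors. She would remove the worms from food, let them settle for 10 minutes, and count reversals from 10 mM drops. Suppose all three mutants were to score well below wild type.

These mutants' quinine responses change with time off food.

**1. Could she call the single mutants insensitive?**
Only at that dose and wait. By 30 minutes, they avoid 10 mM normally and are hypersensitive to 1 mM.

**2. Would moving everything to 30 minutes solve it?**
No. The double needs about 45 minutes for equal hypersensitivity and 60 for normal avoidance of 10 mM.

**3. What should she run?**
She should test all four strains at both doses after 10, 30, 45 and 60 minutes, using fresh worms and buffer controls.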